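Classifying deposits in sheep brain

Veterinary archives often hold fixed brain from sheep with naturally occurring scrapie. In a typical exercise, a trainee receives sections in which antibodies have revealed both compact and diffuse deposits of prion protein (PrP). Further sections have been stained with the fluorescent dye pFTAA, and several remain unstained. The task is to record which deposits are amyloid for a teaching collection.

Genuine amyloid can remain nonfluorescent with oligothiophenes. In human F198S cerebellum, pFTAA can miss PrP cores while lighting rims that are probably amyloid-β (Aβ), although it labels A117V plaques. This narrow evidence does not settle what happens in sheep. Stain adjacent sections with thioflavin S, pFTAA, and antibodies to mid-region PrP and Aβ. Include a dye-positive control, and keep formic acid off dye slides. Score centres and rims separately, accepting pFTAA only if it reproduces the thioflavin-positive, PrP-positive cores. Never classify a deposit as nonamyloid from pFTAA darkness alone.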